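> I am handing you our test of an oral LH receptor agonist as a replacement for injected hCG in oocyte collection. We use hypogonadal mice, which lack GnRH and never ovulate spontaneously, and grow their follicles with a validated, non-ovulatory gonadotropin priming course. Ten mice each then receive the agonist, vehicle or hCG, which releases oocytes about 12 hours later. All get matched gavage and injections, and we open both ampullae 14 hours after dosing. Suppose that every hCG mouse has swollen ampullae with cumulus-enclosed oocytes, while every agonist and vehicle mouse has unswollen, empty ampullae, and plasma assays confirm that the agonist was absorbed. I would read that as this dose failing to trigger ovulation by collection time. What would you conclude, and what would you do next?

The hCG mice show that priming and collection worked, and the vehicle mice show that nothing ovulated unprompted. Handling is matched, and the plasma results exclude a simple failure of absorption. Could the agonist mice have ovulated early, with the oocytes already gone? That is implausible, because the follicle needs roughly half a day after stimulation, and cumulus masses then remain in the ampulla for hours. Your reading, with its words "by collection time", is sound.

What to do next depends on what else changes when an oral drug replaces injected hCG. Both groups are timed from dosing, but the follicle's clock starts when receptor stimulation becomes sufficient. Your schedule leaves only about two hours of slack. If gut absorption and accumulation in the ovary delay that point by three hours relative to hCG, a fully effective agonist would release oocytes at about 15 hours, and every ampulla would be empty and unswollen at 14. Finding drug in plasma does not establish when the follicles received enough.

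The drug may also clear much faster than hCG, which is long-lived, or stimulate the receptor too weakly. It could then start oocyte maturation without achieving rupture, or do nothing at all. These possibilities give the same empty oviduct, yet a delay calls only for later collection, whereas the others call for different dosing. I cannot tell which is most likely, but delay is plausible enough that raising the dose or abandoning the compound would be premature.

I would repeat the same dose and collect separate groups at about 18 and 22 hours, with hCG and vehicle mice alongside. Since these animals never ovulate spontaneously, late oocytes can be attributed to the treatment. Fix the ovaries at collection, so that if the oviducts are still empty, sections can distinguish unresponsive follicles from ones with expanded cumulus and maturing, trapped oocytes. If oocytes appear in good numbers, you may only need to dose earlier relative to collection, and if none appear, it is time to change the exposure.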